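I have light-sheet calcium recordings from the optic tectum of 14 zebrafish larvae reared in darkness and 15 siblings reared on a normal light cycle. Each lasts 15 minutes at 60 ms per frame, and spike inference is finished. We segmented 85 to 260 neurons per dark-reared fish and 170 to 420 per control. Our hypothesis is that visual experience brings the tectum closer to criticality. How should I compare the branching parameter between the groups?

Compare the fish at one sufficiently large neuron count. Multistep regression underestimates m when a fixed subset of cells is summed into slow frames, severely below roughly 100 cells. Using everything could therefore support your hypothesis simply because the dark-reared fish yielded fewer neurons.

1. Regress summed activity A(t+k) on A(t), and fit the slopes to r_k = b·m^k over common lags spanning several τ = −60 ms/ln(m). Drop nonstationary recordings, such as those better fitted by a line.

2. Refit many random subsets of, say, 50, 85, 125, 170 and 250 cells, as each fish allows. Plot m against count.

3. Hide the rearing labels and pick a count where the curves flatten, provisionally 125 or more. Exclude smaller recordings and report them by group. Reducing everyone to 85 leaves a bias that varies with the true m.

4. Average the draws at that count for each fish, treating the result as a probable lower bound.

The thresholds are tentative and matching is untested, so repeat the comparison at other counts, including 85. Also check that shuffled frames give slopes near zero.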